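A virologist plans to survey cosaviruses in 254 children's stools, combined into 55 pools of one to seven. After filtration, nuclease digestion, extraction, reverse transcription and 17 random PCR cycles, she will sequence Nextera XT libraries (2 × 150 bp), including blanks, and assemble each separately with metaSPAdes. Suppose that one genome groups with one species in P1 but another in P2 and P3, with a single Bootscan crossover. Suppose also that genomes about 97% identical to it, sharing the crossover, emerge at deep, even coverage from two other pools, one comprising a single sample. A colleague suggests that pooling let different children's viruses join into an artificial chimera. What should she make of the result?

The viral RNA begins inside capsids in one child's stool. Pooling may put it beside another child's cosavirus, but without replication the genomes cannot exchange segments. Filtration and nuclease digestion remove cells and much of the unprotected nucleic acid, and extraction loses some of what remains. These steps change abundance without joining sequences.

The first opportunity for joining comes when reverse transcriptase switches templates or an incomplete PCR product primes on a related genome. Such events occur, but usually yield minority molecules with scattered junctions. To explain this result, the same junction would have to dominate three separate reactions, each containing closely matching versions of both parents. The single-sample pool would also require a coinfected child.

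Tagmentation and short-read sequencing then discard long-range linkage, so metaSPAdes could join two viruses across a conserved stretch. That would usually leave a step in coverage and contigs from the unused parental halves. Deep, even coverage and a repeated crossover argue against it, and mixing between children cannot explain the sample that was never mixed.

Finally, material could leak between libraries, making one chimera appear three times. However, carryover or index misassignment would give virtually identical sequences, usually at low depth. A 3% difference amounts to roughly 200 substitutions across the genome, far beyond consensus error at deep coverage. These are distinct viruses sharing one junction.

She should therefore read the result as a natural recombinant lineage circulating among these children, with a crossover near the P1/P2 boundary, a common site of picornavirus recombination. The pooling explanation does not hold up. She can document the junction with spanning read pairs from the existing data and report the three genomes together. Junction RT-PCR from the single stool would add direct confirmation, but the interpretation does not depend on it.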